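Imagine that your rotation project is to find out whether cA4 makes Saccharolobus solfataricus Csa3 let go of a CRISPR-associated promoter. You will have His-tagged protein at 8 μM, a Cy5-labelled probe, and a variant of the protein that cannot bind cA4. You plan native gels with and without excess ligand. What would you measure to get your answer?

Most of you would measure the free band, watch it grow with cA4, and call the unresponsive variant confirmation. But at this concentration Csa3 precipitates with DNA, promoter or otherwise. By binding the protein, cA4 prevents that, which is the likely source of your extra probe. The faint complex stays. And your variant? Release and solubilization both need ligand binding, so it cannot tell them apart.

So load unrelated DNA of similar length too, at equal input, with and without cA4. Scan everything, wells included. Divide free, complex, well and smear signals by the DNA-only total, and subtract their sum from one to see what's missing. Dividing by each lane's own total hides that loss.

Next, measure affinity by thermophoresis after a 5 minute spin at 6000 rpm, checking protein and DNA levels before and after. Titrate both DNAs without ligand, with excess cA4 and with a nonbinding analogue. Expect little change in promoter Kd, though twofold is possible. Unless it rises beyond replicate error and the analogue's effect, report improved solubility and make no claim of release.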